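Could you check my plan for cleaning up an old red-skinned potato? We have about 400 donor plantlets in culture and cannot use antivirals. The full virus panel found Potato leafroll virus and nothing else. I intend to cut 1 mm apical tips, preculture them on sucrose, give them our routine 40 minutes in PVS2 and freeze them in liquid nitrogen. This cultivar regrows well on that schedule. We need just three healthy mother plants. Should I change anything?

Keep your 40 minutes. Stretching PVS2 exposure until only about 3–5% of frozen tips regrow is worthwhile when freezing alone must remove a stubborn virus, such as Potato virus S, which probably persists in surviving cells near the meristem. Your only virus is leafroll, which is confined to the phloem. The meristem has no phloem, and freezing after an ordinary exposure already kills the differentiated tissue below it, so a longer soak would waste plants. Freeze as planned, test each regenerant by RT-qPCR at three months, and retest the negatives after three months in the greenhouse.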